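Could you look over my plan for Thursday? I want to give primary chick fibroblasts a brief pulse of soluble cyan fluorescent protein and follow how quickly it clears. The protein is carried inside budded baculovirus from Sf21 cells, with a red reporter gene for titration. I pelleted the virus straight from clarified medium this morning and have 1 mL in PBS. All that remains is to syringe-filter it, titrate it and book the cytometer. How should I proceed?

Skip the syringe filter and aliquot aseptically, even though this batch was never filtered. Filtering a concentrate can cripple free protein delivery while sparing the titre, so your red readout would give no warning. Culture a little for contamination and start over if it grows. Next time, use 0.45 µm PVDF on the dilute medium before pelleting.

I cannot predict the loss for your cargo. To find out, filter one aliquot and compare cellular cyan against an unfiltered aliquot after 4–8 hours, matching transducing units per cell below saturation.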